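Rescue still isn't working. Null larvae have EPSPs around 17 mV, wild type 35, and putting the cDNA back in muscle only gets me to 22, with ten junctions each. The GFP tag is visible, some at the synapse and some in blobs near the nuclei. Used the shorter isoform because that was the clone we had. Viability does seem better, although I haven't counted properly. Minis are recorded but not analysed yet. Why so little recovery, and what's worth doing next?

My best guess is that the construct is only partly functional, but analyse the minis first, because they could redirect you. Small minis in the null that stay small suggest poor muscle rescue, although a muscle driver alone can shrink minis, especially with warm rearing, so confirm that against nulls and wild type carrying just the driver. Normal or restored minis with low quantal content point to a remaining release defect. Also test whether 22 really differs from 17, using larval means.

1. The short isoform or tag may be inadequate. Check which isoform muscle expresses and what yours lacks, then try an untagged long version. Start that now, as transgenics take two to three months.
2. Expression may be too high. Perinuclear blobs suggest ER retention or aggregation. Try 18 to 20°C or a weaker driver, with matched controls, and express it in wild type to see whether it lowers EPSPs itself.
3. The gene may also be needed in neurons, which becomes my favourite if only quantal content is low. Compare OK371-Gal4, muscle and combined rescue.
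4. The null chromosome may carry another mutation. Record it over a deficiency, where a milder defect would suggest this.

The last three only need crosses, so run them together, including nulls carrying driver alone and UAS alone. Count survivors against balancer siblings as you go, since real viability rescue would show the protein has some activity. If nothing works, a genomic duplication restores all isoforms at near-native levels.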